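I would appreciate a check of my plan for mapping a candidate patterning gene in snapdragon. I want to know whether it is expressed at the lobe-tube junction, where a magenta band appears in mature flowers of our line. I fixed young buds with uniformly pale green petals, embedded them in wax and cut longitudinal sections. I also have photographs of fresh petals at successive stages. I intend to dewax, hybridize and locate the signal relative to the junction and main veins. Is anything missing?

Your plan is suitable. When snapdragon petals are already patterned at fixation, their pigment can persist in wax, and it pays to photograph the sections before dewaxing removes it. Your petals were uniformly green, however. The band had not formed, so there is no colour boundary to record or lose, and anatomy is the right reference.

Go ahead with dewaxing and hybridization, putting a sense probe on neighbouring sections. Choose sections in which the junction and main veins are recognizable, photograph the developed signal, and describe its limits relative to those features. Repeat this in several buds of similar size. Then use your staged photographs to find where the band first appears relative to the same features.

Keep the conclusion at the level of regions. The petal grows considerably between these stages, and you are comparing different flowers, so you cannot claim a cell-for-cell match. Consistent signal at the junction would show that the gene is expressed early in the region that later turns magenta.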